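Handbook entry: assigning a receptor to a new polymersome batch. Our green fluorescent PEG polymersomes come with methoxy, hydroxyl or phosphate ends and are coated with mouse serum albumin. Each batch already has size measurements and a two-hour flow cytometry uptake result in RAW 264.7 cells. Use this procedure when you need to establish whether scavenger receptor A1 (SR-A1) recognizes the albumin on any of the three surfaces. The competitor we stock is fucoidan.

1. Run every surface both bare and coated, each with fucoidan and vehicle. This matters most, because saturating fucoidan can raise bare uptake on all three surfaces. Testing coated particles alone lets that rise conceal blockade.
2. Wash the cells and omit serum, so that bare particles acquire no protein.
3. Titrate on both preparations, including a 30-minute pretreatment at 2.5 mg/mL, because inhibition may require saturation.
4. Subtract matching cell-only backgrounds, then calculate R = median fluorescence with fucoidan / median fluorescence with vehicle. Do this within each biological replicate to limit daily variation.
5. Test the coating-by-fucoidan interaction on log fluorescence, since the evidence lies in the difference between responses. When bare uptake rises, falling coated uptake supports recognition, flat uptake may hide blockade, and a similar rise gives no evidence of recognition.
6. Report R(coated)/R(bare) only as a summary, because it assumes equal enhancement.
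7. Check viability and surface SR-A1, since either could alter uptake. Confirm the assignment by knockdown, because fucoidan also binds other receptors.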